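## An hour at 37°C suppresses glucose-deprivation stress granules

To test a temperature-sensitive yeast mutant for stress granule defects, you might hold it and wild type at 37°C for an hour, then remove glucose, expecting wild type to respond normally. But that hour at 37°C itself inhibits granule formation, so sparse granules in the mutant cannot simply be blamed on the inactivated protein.

This holds for exponential-phase *Saccharomyces cerevisiae* grown in YPD at 25°C and scored for Pab1-GFP foci after 10 minutes without glucose. Whether it extends to other media, markers, stresses or organisms, or to shifts lasting between 10 and 60 minutes, isn't established. One guess is that heat-induced chaperones prevent assembly, although preheating might instead only delay assembly or reduce Pab1-GFP recruitment.

## Reducing protein activity with less heat

With a temperature-sensitive allele, start with 10 minutes in prewarmed 37°C medium before removing glucose. This shift reduces granule formation in esa1-L254P cells, which form granules at 25°C. It is working if shifted wild type and the unshifted mutant form granules while the shifted mutant loses activity in an independent assay. Ten minutes may not inactivate other alleles, so confirm inactivation before trusting a negative result.

If you can engineer the strain, heat-free depletion is another place to start. Put the gene under a tetracycline-repressible promoter and treat with 10 μM doxycycline for 2.5 hours. This treatment permits granule formation and can reveal a defect. Check that the protein falls on a Western blot and that doxycycline-treated wild type still forms granules.

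To preserve granule formation through an hour-long shift, use 33°C. An hour at this semi-permissive temperature causes no detectable change in granule formation in acs2-ts cells. Whether it inactivates the protein isn't established.

## Deciding whether to keep the hour

Hold wild type at 37°C for 0, 10 or 60 minutes, then score foci after 10 and 30 minutes without glucose, beside fed controls. Rescue by longer starvation isn't established, and the later time point tests it. Granules normally start resolving by 30 minutes, so judge recovery against unshifted cells starved for 10 minutes.

If induction is intact after the hour, the usual protocol is still right for your conditions. If induction is only delayed, consider scoring later. If it stays low, use the shorter shift or heat-free depletion.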